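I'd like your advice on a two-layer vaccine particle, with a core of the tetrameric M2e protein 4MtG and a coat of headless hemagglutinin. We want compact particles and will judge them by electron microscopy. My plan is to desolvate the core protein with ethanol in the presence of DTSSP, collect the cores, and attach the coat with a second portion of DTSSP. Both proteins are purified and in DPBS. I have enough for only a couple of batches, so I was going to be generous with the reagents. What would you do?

Make the cores without DTSSP, and crosslink just once, after they are back in buffer with the coating protein. The more DTSSP that 4MtG encounters during ethanol desolvation, the larger its particles become. A generous first portion would therefore give you bigger cores before coating even began, whichever instrument you used to view them. Extra ethanol is a poor remedy, as the ratio of ethanol to protein solution affects size only weakly.

Here is a workable procedure, although it has not been shown to be the best possible one.

1. Put 1.2 mL of 4MtG, at 3.2 mg/mL in DPBS, in a vial stirring at 600 rpm at room temperature.
2. Deliver 4.8 mL of absolute ethanol dropwise at 1 mL/min to form the cores.
3. Centrifuge for 15 minutes at 15,000 × g, still at room temperature, and remove the supernatant.
4. Disperse the cores by sonication in 1 mL of DPBS containing headless hemagglutinin at about 3 mg/mL.
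5. Introduce DTSSP at a final concentration of 5 mM and keep the suspension stirring at 4 °C for one hour. This single reaction fixes the particles and attaches the coat.
6. End the reaction with a 15-minute treatment in 30 mM Tris-HCl, pH 7.4.
7. Recover the coated particles at 20,000 × g for 30 minutes at 4 °C, and sonicate them into 1 mL of fresh DPBS.

You can expect an average of roughly 200 nm by light scattering. Dried particles on a microscope grid often measure smaller than particles in suspension, so compare your batches using the same technique and sample preparation.

With so little material, you will also want to know the yield. Set aside a small sample of the final suspension for a protein assay, image another, and use the size and recovery together to plan how much to make in your second batch.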